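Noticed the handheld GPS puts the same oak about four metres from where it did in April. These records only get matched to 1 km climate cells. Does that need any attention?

No, four metres is normal for a handheld GPS, especially under a tree, and it is negligible against a 1 km climate cell. Even if the oak sits right on a cell boundary, either cell is a fair match. Keep the April coordinates and carry on.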